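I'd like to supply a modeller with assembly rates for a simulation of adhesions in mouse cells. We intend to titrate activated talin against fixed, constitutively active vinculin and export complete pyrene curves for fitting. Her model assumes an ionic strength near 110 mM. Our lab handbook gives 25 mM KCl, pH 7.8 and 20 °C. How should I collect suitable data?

The model names one condition, but the cell it represents fixes several at once. If their effects oppose each other, a rate measured after matching just one may be further from the truth than the rate you started with.

Extra salt suppresses this pair's nucleation, probably by screening electrostatic binding. Warmth and lower pH favour assembly and plausibly make up the loss. Simply topping up the handbook buffer would hand your colleague a stimulation of zero, and she might delete the pathway.

That zero would be misleading, because nucleation is strong when salt, temperature and pH are matched together. Measure at 37 °C and pH 7.0, adjusted warm, in 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. This gives roughly her ionic strength. Collect matching actin-only curves, and verify each preparation separately under the handbook's low-salt conditions.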